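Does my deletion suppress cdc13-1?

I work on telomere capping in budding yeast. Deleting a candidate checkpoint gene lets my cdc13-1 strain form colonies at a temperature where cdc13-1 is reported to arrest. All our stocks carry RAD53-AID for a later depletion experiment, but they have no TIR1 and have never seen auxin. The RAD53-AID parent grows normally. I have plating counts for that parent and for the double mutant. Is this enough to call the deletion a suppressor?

Best answer: First plate cdc13-1 and the double mutant, each with tagged and untagged RAD53, and compare protein levels using an antibody against Rad53 itself. Even without auxin or TIR1, a degron can lower a protein as much as tenfold. Healthy cells may tolerate that while cdc13-1 cells lose their arrest, so sharing the tag cancels nothing. If the deletion rescues untagged cells, call it a suppressor. If tagged cdc13-1 already grows, the tag is a suppressor. If growth requires both changes, report a joint effect.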